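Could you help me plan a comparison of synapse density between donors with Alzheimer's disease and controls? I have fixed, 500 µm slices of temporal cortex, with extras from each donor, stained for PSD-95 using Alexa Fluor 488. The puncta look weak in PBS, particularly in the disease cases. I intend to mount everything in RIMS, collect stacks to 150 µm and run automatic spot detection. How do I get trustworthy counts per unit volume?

Alexa Fluor 488, like other xanthene dyes, gives less light as the iohexol concentration around it rises. RIMS is roughly 80-88% w/v iohexol (Histodenz), so it could push weak puncta below your detection threshold. Because your disease cases start fainter, they may lose more counts, which would look like synapse loss. Settle the medium before tuning the detector.

First, make OPTIClear, which lowers iohexol to 32% and uses other solutes to reach a refractive index of 1.47-1.48. Combine 2.05 mL 2,2'-thiodiethanol, 2.0 g N-methylglucamine and 3.2 g iohexol with a little water. Once they dissolve, titrate to pH 7-8 with hydrochloric acid and add water to 10 mL.

Second, try it alongside RIMS on extras from both groups. It still dims this dye somewhat, and its benefit for sparse synaptic puncta is inferred. Capture fields in PBS, equilibrate each slice in a single medium, and revisit those fields without changing the acquisition. For puncta just beneath the surface, where transparency contributes least, divide signal minus background in the medium by signal minus background in PBS. Next, see how well puncta stand out at 150 µm, and look again after the longest delay you anticipate. Take the brightest option that reaches that plane.

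Third, treat every donor identically. Assuming OPTIClear wins, give washed slices six hours at 37 °C, gently agitated in at least three times their volume. Use that solution as the mountant and stagger the starts so that each slice is imaged promptly after equal immersion. Move finished slices back into PBS, as prolonged soaking costs signal.

Finally, apply one detection rule over the same depth range and divide counts by the volume analysed. Inspect each group's intensity distribution. If puncta crowd against the threshold, a lower count may still reflect weaker labelling.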